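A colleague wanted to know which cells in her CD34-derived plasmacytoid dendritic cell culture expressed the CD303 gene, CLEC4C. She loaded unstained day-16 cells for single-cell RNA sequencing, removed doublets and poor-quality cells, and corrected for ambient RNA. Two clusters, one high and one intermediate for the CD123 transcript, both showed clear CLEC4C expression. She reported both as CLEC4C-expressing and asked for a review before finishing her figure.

Her reading is sound. CD123-intermediate cells in such cultures deserve suspicion when CD303 is detected with an antibody, which they can bind nonspecifically, probably through CD64. That situation calls for testing human IgG combined with an Fc blocker.

Here the cells were unstained and the signal consists of sequenced transcripts, so antibody binding cannot have produced it and blocking would add nothing. Her quality checks address the ordinary sequencing concerns. She should keep both clusters in the figure and show the expression level and fraction of cells with detected CLEC4C for each.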